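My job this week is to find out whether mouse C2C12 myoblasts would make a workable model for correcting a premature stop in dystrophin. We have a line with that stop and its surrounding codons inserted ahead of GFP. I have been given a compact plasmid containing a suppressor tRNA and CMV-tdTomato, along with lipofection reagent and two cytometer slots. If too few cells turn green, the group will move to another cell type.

Before I blame the myoblasts for a low count, I need to know what the plasmid contributes. The tRNA uses Pol III and tdTomato uses Pol II, but that does not make them independent. An active marker next door can leave only a small fraction of the responders I would otherwise get. I would see lots of red cells and a few convincingly green ones, and wrongly decide that most myoblasts resist suppression.

So I will build a tRNA-only version, with no mammalian selection cassette either. Recloning tdTomato backward would probably waste the week. I will run the new plasmid alone and mixed with a separate tdTomato plasmid, beside the construct I was given. Copy numbers will match, promoterless DNA will balance the mass, and tdTomato alone will define background.

My slots can go at 12 and 20 hours, since any shortfall may deepen with time. The deciding number is green cells divided by all live cells, with intensity noted apart. The effect is not established in mouse cells, but this comparison will show whether it matters in ours.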